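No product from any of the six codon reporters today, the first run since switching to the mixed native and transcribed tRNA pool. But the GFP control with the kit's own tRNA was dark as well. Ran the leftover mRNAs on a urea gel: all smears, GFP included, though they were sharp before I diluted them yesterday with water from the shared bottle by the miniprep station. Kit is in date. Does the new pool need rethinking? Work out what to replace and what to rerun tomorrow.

No, today's run says nothing about the new pool. GFP failed with the kit's own tRNA, and every mRNA is degraded, which is enough to explain the result. The likeliest cause is RNase in the shared water, since miniprep resuspension buffer contains plenty of RNase A.

1. Today, discard the diluted mRNAs and take that bottle out of use. Get unopened nuclease-free water, fresh tubes and filter tips, and clean your bench and pipettes with RNase decontaminant.

2. Trace what else received that water, and replace any affected buffers or kit aliquots. If it went into the tRNA pool, remix the pool from untouched stocks. Otherwise, keep both pool and kit.

3. Run the undiluted mRNAs and a little of the pool on a urea gel. If the mRNAs are sharp, dilute them just before use tomorrow. If they are smeared or used up, start transcriptions tonight, then purify and check them before translating.

4. To confirm the source, incubate about 200 ng of intact RNA in each of the old and new waters for 30 to 60 minutes at 37 °C, and run them on the same gel. Smearing only in the old water settles it. If both smear, suspect the RNA stock, tubes or loading buffer.

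5. Tomorrow, run GFP with kit tRNA, one codon reporter with kit tRNA, all six reporters with the new pool, and a control without mRNA. Keep the original conditions, adding murine RNase inhibitor at about 1 U/µL. If the pool is scarce, run the kit controls first.

If GFP stays dark with intact mRNA, try a fresh kit aliquot with the supplied control DNA. The pool only becomes a suspect if the reporter works with kit tRNA and fails with yours. In that case, check that it covers every codon and includes initiator tRNA, then look at refolding and concentration.

Once it's working, freeze the mRNAs in single-use aliquots at −80 °C.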